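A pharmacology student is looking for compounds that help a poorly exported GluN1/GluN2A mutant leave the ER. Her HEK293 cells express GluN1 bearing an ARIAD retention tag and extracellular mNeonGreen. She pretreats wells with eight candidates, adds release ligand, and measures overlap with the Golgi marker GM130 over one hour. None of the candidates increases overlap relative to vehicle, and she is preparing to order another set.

1. The cargo is GluN1/GluN2A. Why does that matter?

Unlike GluN1/GluN3A, it can reach the surface without detectable Golgi buildup, so successful rescue could leave overlap unchanged.

2. How should she retest the compounds?

She should release for 60 minutes, fix, and stain unpermeabilized cells with anti-mNeonGreen. She then divides background-subtracted staining by native mNeonGreen per cell and compares compounds with vehicle, including unreleased controls.

3. What should she verify first?

Findings differ among laboratories, so she should run both readouts on wild type. Surface arrival with flat overlap would show that her screen misses export.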